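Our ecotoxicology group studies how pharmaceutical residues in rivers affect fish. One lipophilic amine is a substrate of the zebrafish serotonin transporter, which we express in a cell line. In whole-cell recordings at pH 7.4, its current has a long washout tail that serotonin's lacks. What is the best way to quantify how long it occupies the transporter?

**Best answer:** The natural first move is to fit the tail and call its time constant the occupancy time. Unfortunately, you could be timing how long the cell takes to empty. The free base slips through the membrane during application, then comes back out and drives fresh transport cycles.

Begin with the bath at pH 5.5 for both compounds, so much less free base is available. A tail can survive this and still be an artifact. To find out, give a 5-second pulse at five to ten times Km and replace it immediately with saturating blocker in the same acidic bath, completing the exchange within 100 ms. Fit single exponentials for your amine and serotonin.

Be prepared for the two rates to become indistinguishable. You would then have no evidence of prolonged occupancy. A tail that withstands blocker supports either slow unloading or a slow conformational step.

Reports from other groups are inconsistent, so validate this for zebrafish. Measure serotonin's Km at both pH values and confirm that your blocker shuts off current rapidly.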